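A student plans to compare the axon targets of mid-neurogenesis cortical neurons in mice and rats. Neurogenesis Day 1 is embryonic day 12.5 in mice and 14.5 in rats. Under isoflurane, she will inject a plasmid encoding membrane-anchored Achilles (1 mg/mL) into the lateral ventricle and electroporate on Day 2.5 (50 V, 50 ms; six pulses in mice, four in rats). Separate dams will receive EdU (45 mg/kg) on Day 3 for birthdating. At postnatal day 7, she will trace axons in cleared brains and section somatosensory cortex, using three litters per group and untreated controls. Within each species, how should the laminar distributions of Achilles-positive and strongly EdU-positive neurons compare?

The detail to notice is the half-day gap between two labels that work differently. Electroporation loads progenitors lining the ventricle, and their daughters inherit the plasmid. EdU marks cells in S phase during a short pulse, and stays strongest in neurons that leave the cycle at the next division.

Could the traced neurons therefore belong to a different birth cohort? That would require the labels to be separated by enough time to shift the layer being produced, roughly a day or more. Here the gap is 12 hours, less than about one cell cycle at this stage, and it runs in the helpful direction. Many daughters of electroporated cells become intermediate progenitors and go through a final S phase over the following day or so, a window that includes the EdU pulse. Unintegrated plasmid is also diluted with each division, so much later neurons tend to be dim. The two methods should sample largely the same cohort.

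**Within each species, the Achilles-positive and strongly EdU-positive neurons should occupy substantially overlapping bands, with similar peak depths.** The Achilles band will probably be somewhat broader, with some fainter, later-born cells on its superficial side, because cortex is built from the inside out.

In mice, electroporation at E14 and EdU at E14.5 should label mainly layer 4 and the lower part of layers 2/3. In rats, the corresponding ages are E16 and E16.5, and both labels should lie deeper, roughly around layer 5, because rat neurogenesis is more drawn out. Migration of these cohorts should be essentially complete by postnatal day 7.

She can show the agreement by plotting each label against normalised cortical depth in matched somatosensory sections, treating litters as replicates. Day 3 EdU is a reasonable birthdate reference for the neurons whose axons she traces.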